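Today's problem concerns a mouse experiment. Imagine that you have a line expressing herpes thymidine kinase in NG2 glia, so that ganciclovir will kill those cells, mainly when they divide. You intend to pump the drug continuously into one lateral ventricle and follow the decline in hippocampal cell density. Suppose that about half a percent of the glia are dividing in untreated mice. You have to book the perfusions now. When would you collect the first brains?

A quick calculation would put the first collection weeks away, and you could miss the whole decline. It treats half a percent as a limit on how fast cells can die, but that figure describes tissue that nobody has disturbed.

Look at what happens in adult male NG2-HSVtk rats. Under 1% of their NG2 glia divide at rest. Yet continuous intraventricular ganciclovir, at 10 mg/ml and 1 μl/h, removes over 99% of those in the hippocampus in two days. Even splitting the difference between the slow forecast and complete ablation leaves far too many predicted survivors. NG2 glia divide to replace lost neighbors, so the likely explanation is that each round of death draws more cells into division and exposes them to killing.

The neurons suffer as well. By day two, roughly three quarters of hippocampal neurons in those rats are damaged or lost, with wide variation.

Now, the same speed and completeness aren't established in mice, and even the rat results differ between labs. You therefore need your own count, and here is how you get it.

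Take transgenic littermates and assign them to ganciclovir or vehicle. Infuse both groups for two days, then collect the brains. Stain for NG2 together with the lineage marker Olig2, and count only cells that have both, because pericytes carry NG2 too. Sample the hippocampus on the infused side, where depletion in the rat is stronger. Divide the density in treated animals by the density in vehicle animals, and subtract that ratio from one. That is your fraction depleted. While you have the sections out, examine the neurons.

So book the first perfusions for day two, be ready to find the glia almost gone and the neurons injured, and let that count set the rest of your calendar.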